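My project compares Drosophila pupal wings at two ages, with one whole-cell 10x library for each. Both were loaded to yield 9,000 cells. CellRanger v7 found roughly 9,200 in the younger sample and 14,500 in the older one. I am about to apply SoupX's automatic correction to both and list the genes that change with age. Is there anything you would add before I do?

A list made now could show genes falling with age merely because the older sample was overcorrected. Its surplus calls may be empty or damaged-cell droplets, which can push SoupX's estimate to several times the appropriate value.

Plot log UMIs per barcode for both ages. Leave the younger calls alone if there is no suspect peak. If the older library has a separate low mode and you trust the loading count, reprocess it with `--force-cells=10800`. That allows 20% extra, which should leave some of the low mode showing. If it leaves none, allow more.

Choose the UMI cutoff from the dip in that library's new histogram. After a trial clustering, exclude barcodes under the cutoff unless their markers identify a real RNA-poor population. Recluster what remains and pass it, with cluster labels and all raw droplets, to SoupX.

Because the margin rests on little evidence, run `autoEstCont` at a few adjacent caps. Proceed to `adjustCounts` once the estimates agree, but reconsider the calls if they sit far above the usual 0–10%.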